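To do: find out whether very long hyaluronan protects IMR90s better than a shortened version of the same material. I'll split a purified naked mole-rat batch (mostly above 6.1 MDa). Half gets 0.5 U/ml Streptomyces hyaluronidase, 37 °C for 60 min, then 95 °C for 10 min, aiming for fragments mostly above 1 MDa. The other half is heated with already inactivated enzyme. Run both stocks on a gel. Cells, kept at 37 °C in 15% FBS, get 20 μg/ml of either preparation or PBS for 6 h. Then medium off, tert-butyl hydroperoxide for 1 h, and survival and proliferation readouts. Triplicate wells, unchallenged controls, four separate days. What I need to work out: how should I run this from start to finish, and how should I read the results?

Run it as planned, and read better protection by the intact preparation as an effect of length.

Digest and mock-treat in parallel, heat both, and confirm on the gel that the control remains mostly above 6.1 MDa and the fragments mostly above 1 MDa. Match concentrations, pretreat evenly seeded cells for 6 h, remove the medium, and challenge with a dose that kills roughly half the PBS group. Include floating cells when scoring survival. Normalise both readouts to each treatment's unchallenged control, average the triplicates, and compare treatments paired by day (n = 4).

If intact beats shortened, length matters. If both beat PBS equally, protection does not need the extra length. If neither beats PBS, no protection was detected under these conditions.

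Breakdown in the wells could blur the comparison only if it erased much of the size gap within 6 h. Serum hyaluronidase works poorly at neutral pH, fibroblasts turn over little of a 20 μg/ml pool that quickly, and the added enzyme is inactivated. The stock gel is therefore a fair guide to what the cells receive.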